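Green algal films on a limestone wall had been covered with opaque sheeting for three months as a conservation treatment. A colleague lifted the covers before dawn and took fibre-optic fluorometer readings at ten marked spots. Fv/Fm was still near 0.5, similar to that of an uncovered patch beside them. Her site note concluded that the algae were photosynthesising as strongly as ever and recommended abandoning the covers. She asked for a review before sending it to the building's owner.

Most people would start as she did, by comparing Fv/Fm on covered and uncovered stone. However, the ratio reflects the potential of any photosystem II that still fluoresces. Following long darkness, it may match that of an active film even though electron flow has dwindled below detection. Whether this has happened on the wall is unknown, so for now her note should state only that variable fluorescence is still present.

She should revisit both areas, dampen them equally, dark-adapt each spot for ten minutes and run rapid light curves. Nine increasing light levels lasting 20 seconds each are a reasonable start, provided they saturate the uncovered film. For each level E, she should take the fluorescence just before the flash, F, and the peak, Fm′, and plot 0.5 × E × (Fm′ − F)/Fm′ against E.

A curve that climbs towards a plateau demonstrates electron transport, and its height allows comparison with the uncovered patch. One that stays at zero while the uncovered film responds means transport is undetectable. Even then the algae could be dormant, so she should expose a small area and remeasure it over at least a week before advising the owner.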